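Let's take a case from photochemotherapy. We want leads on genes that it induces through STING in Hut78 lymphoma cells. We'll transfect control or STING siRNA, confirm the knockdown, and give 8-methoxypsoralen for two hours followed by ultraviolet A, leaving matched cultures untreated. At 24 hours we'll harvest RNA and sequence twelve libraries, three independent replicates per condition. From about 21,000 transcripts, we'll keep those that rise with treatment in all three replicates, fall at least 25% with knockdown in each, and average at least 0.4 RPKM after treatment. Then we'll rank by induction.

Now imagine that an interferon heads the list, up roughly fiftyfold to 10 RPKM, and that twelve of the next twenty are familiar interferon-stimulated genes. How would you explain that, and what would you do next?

Your treatment has a plausible route to this result. Psoralen crosslinks stall replication, damaged DNA reaches the cytosol, and STING activates IRF3 and interferon transcription. With damage signalling developing over hours and interferon responses taking only a few more, 24 hours is long enough.

I would first check whether 10 RPKM is too little interferon to drive the other genes. Roughly, that is three transcripts per cell. At a few hundred proteins per transcript per hour, a million cells per millilitre would make about 10 billion molecules per millilitre in ten hours, or 15 pM. Type I interferons act at around a picomolar, leaving room for uptake and a lower cell density. For a lambda interferon this is more marginal, since T cells often have little receptor, but IRF3 can induce several of these genes directly, and they would still be STING leads.

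Could the siRNA itself be triggering RNA sensors? That would also happen in your transfected, untreated cultures, so it is a poor explanation for a fiftyfold treatment effect. The 25% knockdown filter is also permissive and will admit some chance hits among 21,000 transcripts. But familiar interferon-stimulated genes make up roughly 1 to 2% of transcripts, so you would expect fewer than one in twenty at random, against your twelve. With each also falling in all three knockdowns, noise is mainly a concern for weaker entries.

I would read this as a real, at least partly STING-dependent interferon response, probably amplified by secreted interferon. Take the interferon forward as your lead, confirming it and a few targets by a qPCR time course and measuring the protein in the medium. Check dependence with a STING knockout or an independent siRNA, alongside TBK1 and IRF3 phosphorylation. Then block the matching interferon receptor to separate genes induced directly through STING from those induced by the secreted protein.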